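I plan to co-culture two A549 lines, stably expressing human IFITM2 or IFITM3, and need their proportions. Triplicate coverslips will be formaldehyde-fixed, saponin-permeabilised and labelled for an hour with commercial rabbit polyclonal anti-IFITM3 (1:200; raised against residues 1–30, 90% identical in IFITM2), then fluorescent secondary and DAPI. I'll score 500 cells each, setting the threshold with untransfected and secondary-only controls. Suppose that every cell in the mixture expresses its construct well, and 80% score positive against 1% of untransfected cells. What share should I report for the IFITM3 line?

You can't report a share for the IFITM3 line from this staining. The 80% is the proportion of cells that the antibody labels above your threshold, and it probably includes many IFITM2 cells.

The question is whether the antibody can tell the two proteins apart. At 90% identity, 27 of the 30 residues in the immunogen are shared. A polyclonal preparation recognises several epitopes along that stretch, and some are very likely to be the same in IFITM2. Unless the supplier has removed the cross-reactive antibodies, you should expect it to bind both. Because IFITM2 is well expressed here, even considerably weaker binding could lift those cells above a threshold set on untransfected cells.

Your controls don't address this. The secondary-only coverslips show background from the secondary, and the untransfected cells show that nonspecific staining and endogenous IFITM levels are low. Neither shows how a cell full of IFITM2 behaves.

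Nor do the 20% of negative cells demonstrate specificity, since they could simply be the dimmer end of the IFITM2 population. A 50:50 mixture in which 60% of IFITM2 cells cross the threshold gives 80% positive, as does an 80:20 mixture with no cross-reaction. If all IFITM3 cells are detected, 80% is only an approximate upper limit, and counting more cells won't narrow it.

Stain each pure line alongside the mixture, using identical labelling and imaging settings. If the IFITM2 line stays negative, or the two intensity distributions separate cleanly, you can set a threshold between them and rescore. If they overlap, use an antibody that you have confirmed is selective on those pure lines, or mark the lines independently. Distinct fluorescent proteins would work, as would loading one line with a tracking dye before a short co-culture.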